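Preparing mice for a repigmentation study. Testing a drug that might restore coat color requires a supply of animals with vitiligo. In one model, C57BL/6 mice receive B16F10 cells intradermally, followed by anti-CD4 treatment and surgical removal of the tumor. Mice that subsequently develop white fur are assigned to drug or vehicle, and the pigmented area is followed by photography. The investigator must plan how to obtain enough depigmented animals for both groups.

Success begins with the cells. Although a black pellet seems fitting for melanoma, in at least one stock it gives smaller day 12 tumors than a gray to white pellet. Pale cells are also said to induce vitiligo better, though that is less firmly established.

Cultures blacken at about 80–100% confluence, so they must be split and harvested earlier. Make the first split at 50–60%, seed 1.5 × 10^6 cells in 8 mL of DMEM with 10% FBS per 10 cm dish, and split about daily. After 3–5 passages, inspect the pellet. Inject 2 × 10^5 viable cells per young adult female if it is pale and viability reaches 95%. When a culture has turned black, the first remedy to try is another vial, whatever the viability count.

For vitiligo induction only, exclude mice whose day 12 tumors fall outside 5–15 mm, since both extremes reportedly impair depigmentation. Even with pale cells, only 60–80% of mice depigment. To obtain 24 affected animals, therefore, inject pale cells into 40 mice, plus a margin for size exclusions.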